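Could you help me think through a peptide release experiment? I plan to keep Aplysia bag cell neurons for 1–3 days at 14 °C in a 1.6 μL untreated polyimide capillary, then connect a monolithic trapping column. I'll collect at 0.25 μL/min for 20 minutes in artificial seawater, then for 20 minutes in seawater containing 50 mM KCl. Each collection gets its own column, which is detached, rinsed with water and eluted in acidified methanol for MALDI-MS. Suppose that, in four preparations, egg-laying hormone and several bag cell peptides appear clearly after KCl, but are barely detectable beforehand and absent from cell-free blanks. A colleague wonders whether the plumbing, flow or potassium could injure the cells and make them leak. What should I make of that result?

Mechanical injury can be sized from the flow. Assuming a bore near 300 μm, 0.25 μL/min gives a wall shear of roughly 0.001 Pa, hundreds of times below stresses that typically detach or damage cells. The column adds back pressure, but uniform pressure barely deforms a water-filled cell. Connecting it could cause a jolt, yet the baseline follows a connection too, runs at the same flow and contains almost no peptide.

Potassium injury is also unlikely. Even without replacing sodium, 50 mM KCl adds only about 10% to seawater's osmolarity, while shifting the potassium equilibrium potential by roughly 40 mV. That favours calcium entry and exocytosis, with mild shrinkage rather than rupture.

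Delayed washout could mimic stimulation, but each collection passes 5 μL, about three capillary volumes. Peptide accumulated during culture would therefore emerge mainly in the baseline. Potassium arrives within roughly six minutes, plus any tubing delay, leaving time for much of the released peptide to reach the column.

The result is best read as depolarization-evoked release from the bag cells. Leakage would have to spare the baseline and coincide with KCl in all four preparations. Loss of the response in calcium-free seawater would support the further claim of calcium-dependent exocytosis.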